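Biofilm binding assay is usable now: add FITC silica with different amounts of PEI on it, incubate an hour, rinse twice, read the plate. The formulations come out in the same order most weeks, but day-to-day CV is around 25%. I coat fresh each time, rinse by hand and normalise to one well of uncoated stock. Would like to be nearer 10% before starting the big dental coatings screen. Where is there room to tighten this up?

Your quickest gain is probably the normalisation, because noise in that single well enters every result. Use four to six reference wells spread across the plate, ideally of a mid-range PEI formulation, plus biofilm-only blanks. Also read each formulation's input every day and report the fraction bound. PEI can dim FITC in porous silica severalfold or more, so small coating differences may shift the signal. Check yours against uncoated stock at equal silica concentration.

Next comes the fresh coating. Fix the PEI stock, pH, addition rate, mixing and sonication, and weigh the viscous PEI to make one large stock. If size, zeta potential and brightness hold in the fridge, use one coated batch throughout.

For rinsing, use a multichannel at a slow, fixed speed against the wall, leaving the same residual volume so the biofilm never dries. Read in the same buffer each time, and fill the edge wells with liquid only.

If brightness varies with coating, rock the rinsed wells overnight in 1 M NaOH to free the dye. Read against standards from each dosing suspension, digested alongside with blank biofilm.

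To find the main culprit, run three independent coatings in six wells each on three days, alongside one stored batch. Scatter within a preparation points to rinsing or uneven biofilm, differences between preparations to coating, and whole-plate shifts to growth. For the last, standardise inoculum density and growth time, and check biomass with crystal violet in parallel wells.

Try renormalising your old data to each plate's mean first: if the CV drops sharply, better references may be enough. Should you plateau near 15%, screen with shared references on every plate and confirm hits on separate days.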